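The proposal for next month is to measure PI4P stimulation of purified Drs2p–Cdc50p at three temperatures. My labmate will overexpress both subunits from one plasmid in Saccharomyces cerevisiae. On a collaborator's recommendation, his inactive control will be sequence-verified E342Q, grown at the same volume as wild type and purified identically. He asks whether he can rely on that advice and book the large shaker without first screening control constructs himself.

Yes, he can. This is the very complex and host in which E342Q, a change in the DGET dephosphorylation motif, is known to purify at wild-type levels together with Cdc50p. Equal culture volumes are appropriate. The construct that would have upset his schedule is the conventional phosphorylation-site mutant, D560N, which expresses very poorly and delivers far less of both subunits. A preliminary comparison of the two mutants with wild type becomes necessary if he changes the flippase or host, or moves to native expression levels.

The one thing I would write into the proposal is how to read the control. He should expect the E342Q preparation to hydrolyse some ATP regardless of PI4P, probably through a contaminating ATPase. Comparing it only with a buffer blank could lead him to reject a good control. At each temperature, he should run both preparations with and without PI4P, keeping phosphatidylserine in every tube. E342Q should show no detectable increase with PI4P.

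With those paired reactions included, he should book the shaker and grow both cultures at full scale.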